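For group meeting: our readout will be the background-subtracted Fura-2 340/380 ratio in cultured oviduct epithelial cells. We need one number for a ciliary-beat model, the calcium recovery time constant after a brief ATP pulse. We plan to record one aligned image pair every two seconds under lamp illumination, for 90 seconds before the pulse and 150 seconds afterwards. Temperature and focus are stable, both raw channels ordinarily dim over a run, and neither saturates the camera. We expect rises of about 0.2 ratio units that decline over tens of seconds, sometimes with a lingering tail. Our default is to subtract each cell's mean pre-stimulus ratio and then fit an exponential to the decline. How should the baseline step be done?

The proposal needs one time constant, so the baseline must be judged by what it does to the late part of the decay. Sampling every two seconds is adequate for a decline over tens of seconds. Alignment, stable focus and temperature, and unsaturated images dispose of the main acquisition concerns.

The dimming remains. Subtracting a mean assumes that the resting ratio stays constant, which holds if both channels lose the same fraction of their signal. Simple dye loss would largely cancel in that way. However, bleached Fura-2 can form products that still fluoresce but respond differently to calcium, dye can move into organelles, and any residual background matters more as the signal fades. None of these need affect 340 and 380 nm equally, so the ratio may drift at constant calcium.

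Would a small drift matter? The middle of the baseline lies about 195 seconds before the end of the record. An illustrative drift of 0.01 ratio units per minute would leave an offset of 0.03 by then, about 15% of the peak. A response with a 30-second time constant would have fallen to about 0.001. Upward drift would thus resemble the lingering tail and lengthen the fitted constant, while downward drift would shorten it. A free offset in the fit cannot absorb a slope.

The tail could also be real calcium entry, so drawing a baseline through the end of the trace risks erasing biology. The 45 pre-stimulus points provide an independent estimate of drift. Extrapolating them adds some noise and assumes that the trend continues, but that assumption is easy to test.

I recommend fitting a straight line to each cell's 90-second pre-stimulus ratio, extending it across the record and subtracting it before fitting the exponential. Check this on a few vehicle-only runs with identical illumination. If those come out flat after correction, use the time constant from the corrected ATP traces in the model.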